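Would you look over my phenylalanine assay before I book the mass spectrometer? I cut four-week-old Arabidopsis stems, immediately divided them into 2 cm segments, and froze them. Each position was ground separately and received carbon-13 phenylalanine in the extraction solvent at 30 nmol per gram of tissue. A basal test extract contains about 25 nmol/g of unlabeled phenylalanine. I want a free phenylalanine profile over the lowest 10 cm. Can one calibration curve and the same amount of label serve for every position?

Yes, use one curve and the same addition per gram throughout.

Upper segments need a much lower labeled range when living stems take up the compound through their cut ends. In that arrangement, the lignifying base appears to consume much of it before it can rise. Your label went in with the extraction solvent, after the segments had been separated and frozen. Its amount in each sample was set by your pipette, so this is ordinary isotope dilution.

1. Prepare unlabeled standards equivalent to about 2, 5, 10, 25, 50 and 100 nmol/g. Native phenylalanine is generally in the tens of nmol/g and fairly even along these stems, so your basal extract is a reasonable guide.
2. Give every standard the same final concentration of labeled phenylalanine as the extracts. Your addition is close to the expected native amount, which suits a ratio measurement.
3. Include a solvent blank and a blank containing only the labeled standard. These reveal background and any unlabeled material in your stock.
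4. Plot the ratio of unlabeled to labeled peak area against concentration, and check that the standards calculate back to their nominal values.
5. Inject the extracts in random order, with a pooled quality-control sample at intervals to monitor drift.
6. Calculate each concentration as (area ratio − intercept)/slope. With standards expressed in tissue equivalents and a constant addition per gram, this gives nmol/g directly. Extend the curve if a sample falls outside it.
7. Inspect the labeled peak across the run. An unusually weak one points to ion suppression, handling loss or an injection problem, and that sample should be checked.
8. Report the mean and spread at each height across independent biological replicates, keeping track of which segments came from the same plants.

All five positions are suitable for analysis, and you can book them as one batch.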